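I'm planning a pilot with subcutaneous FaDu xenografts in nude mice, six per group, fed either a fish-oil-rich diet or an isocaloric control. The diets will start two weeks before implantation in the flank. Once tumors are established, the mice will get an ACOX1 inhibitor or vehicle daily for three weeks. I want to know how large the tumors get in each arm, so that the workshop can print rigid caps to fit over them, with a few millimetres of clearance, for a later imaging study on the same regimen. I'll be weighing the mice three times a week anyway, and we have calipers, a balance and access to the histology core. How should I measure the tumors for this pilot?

The workshop needs the outside shape of each tumor on a living mouse, meaning its footprint and how far it stands above the flank. The routine xenograft method records length and width and calculates volume by assuming that depth equals width. That is often adequate for following growth, but a rigid cap can fit around a tumor and still press on its top.

Could I infer height from width? Only if shape stays constant across animals and arms. Diet or inhibitor might change the underlying fat, necrosis or the tendency to spread, so equal footprints need not mean equal protrusion. Even without a treatment effect, flank tumors can grow as flat plaques, domes or lobes, and the error could use up a few millimetres of clearance. Measuring height takes only seconds while the mouse is already in hand.

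Excised weight would give a better measure of tumor burden, but it says nothing about shape, and histological sections shrink and lose their relation to the body wall. Including skin and fat in a caliper reading would normally bother me in a diet comparison, but here the cap must cover those too. Caliper error should be around a millimetre, within the planned clearance, so I see no need for imaging. Six mice per group will define the upper extreme poorly, which makes the largest observed dimensions a better design basis than the means.

I would use calipers at each of the three weekly weighings to record length, perpendicular width and height above the adjacent flank, keeping all three as separate values in millimetres. The workshop should get the maximum of each dimension for each arm at the intended imaging times, including the last readings from any mice removed early for tumor size, and add the clearance to those. My one precaution would be to have the same person measure with the mouse in the imaging posture, without compressing the tumor. I am confident this captures what the caps require, though less sure that so small a pilot will include the largest tumor in the later study.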